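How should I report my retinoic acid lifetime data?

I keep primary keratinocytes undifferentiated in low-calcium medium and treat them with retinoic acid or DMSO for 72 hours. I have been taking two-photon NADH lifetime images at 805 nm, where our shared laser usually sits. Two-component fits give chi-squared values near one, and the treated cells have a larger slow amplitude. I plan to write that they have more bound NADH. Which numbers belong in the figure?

Written now, that sentence could present a change in keratin as a change in metabolism. Keratin is around a fifth of the protein in basal keratinocytes, fluoresces in your NADH channel, and decays in about 1.5 ns, which looks like bound NADH. It inflates the slow amplitude while leaving chi-squared excellent. Mitochondrial masks will not dependably remove it, since the two overlap, and you should not expect a third exponential to isolate it.

Here is what I would do before making the figure.

1. Above all, take new images at 720–750 nm, with emission around 450–470 nm. Contamination increases sharply from roughly 780 nm, and at 805 nm keratin may dominate.

2. Confirm the choice on your microscope. Scan excitation from 725 to 810 nm on NADH solution, keratin and a mixture, then on your keratinocytes and a keratin-free cell type such as fibroblasts. Lifetimes heading toward 1.5 ns in your cells, but not in the comparison cells, point to keratin. Use a single wavelength short of that upturn for both groups.

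3. Fit the new decays to a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with your instrument response.

4. Plot distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). It is steadier than the individual parameters, though it still contains keratin. If you show a₁/a₂, call it the apparent free-to-bound ratio. It is roughly (1 − k) times the real one, where k is keratin's unknown share of the slow amplitude.

5. Run keratin immunoblots on both groups, because retinoids can change keratin expression. If you can, also knock down keratin 5 or 14 alongside non-targeting siRNA. Depletion can shorten τm even at short excitation wavelengths, so retuning does not guarantee a clean signal.

These controls only flag trouble. Knockdown can also disturb metabolism, pH or viscosity, so do not derive a correction factor from it.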